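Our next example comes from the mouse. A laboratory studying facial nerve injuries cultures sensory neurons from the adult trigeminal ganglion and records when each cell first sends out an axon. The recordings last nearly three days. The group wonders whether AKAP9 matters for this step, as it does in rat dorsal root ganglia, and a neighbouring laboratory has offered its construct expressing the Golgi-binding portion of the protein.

A quick tally could mistake dying cells for a regeneration defect. In rat DRG neurons, that construct is usable at around 24 to 36 hours but too harmful for extended imaging. For the long movies, deliver fluorescently marked Cas9 and an AKAP9 guide before plating. In the rat cells this lowers the protein by 48 hours and blocks initiation through 64. Mouse trigeminal timing may differ, so stain for depletion and track survival against non-targeting controls first. Then divide the neurons that initiate by those that are viable and began without an axon.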